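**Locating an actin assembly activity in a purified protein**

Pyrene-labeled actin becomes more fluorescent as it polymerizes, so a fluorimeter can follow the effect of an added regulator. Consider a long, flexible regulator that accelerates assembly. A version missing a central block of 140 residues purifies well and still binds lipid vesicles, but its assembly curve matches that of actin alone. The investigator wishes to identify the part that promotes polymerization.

Such curves usually come from constructs designed around annotated domain boundaries, with one whole block removed and its neighbors joined together. This can disable an element that remains in the chain. Good yield and lipid binding do not exclude that possibility, and how often it happens is unclear.

Two construct series locate the activity. In one, consecutive deletions of 10 to 25 residues span the block and both flanks. In the other, nested truncations from each end define the smallest working fragment. Assay them at equal concentrations with one actin batch, and convert assembly rates to (mutant − actin alone)/(wild type − actin alone).

An active fragment lacking the block shows that the block is dispensable. If only deletions in a flank abolish activity, and that flank works alone, assign the activity there. If no small deletion does, use fragments to examine redundancy, spacing and folding.

Follow each inactivating small deletion with length-matched scrambled or unrelated replacements. Restored activity indicates a probable spacer. Test assembly and any bundling activity separately, because one linker may serve them differently. Within compact folds, use surface substitutions instead.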